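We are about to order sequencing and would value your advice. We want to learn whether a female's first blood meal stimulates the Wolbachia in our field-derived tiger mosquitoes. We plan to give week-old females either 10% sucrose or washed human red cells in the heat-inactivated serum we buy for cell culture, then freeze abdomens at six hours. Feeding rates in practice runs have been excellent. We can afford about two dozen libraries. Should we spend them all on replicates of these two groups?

Spend some on a third group fed unheated serum. Components of blood, including complement, can remain active in the midgut for hours, and your serum has lost some of them. That can change hundreds of host genes and hide the very Wolbachia rise you are looking for. More replicates would only describe the heated meal more precisely.

1. Confirm by PCR that the colony carries Wolbachia.
2. Obtain serum that has never been heated, and divide each donor's sample. Incubate one half at 56°C for 30 minutes, and use the other fresh or promptly frozen. Your culture serum is not a matched comparison, because its source differs.
3. Combine each half 1:1 with one batch of washed red cells, and test complement activity by hemolysis. If you substitute plasma, note the anticoagulant, as EDTA inhibits complement.
4. Feed the three diets side by side. Begin with four pools of five abdomens per diet at six hours. Use the remaining libraries for more replicates if pilot variance demands it, or for a later time.
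5. Order ribosomal depletion, since poly(A) selection loses most bacterial messages. Allow for only about one read in a thousand being bacterial. Express abundance as Wolbachia reads per million host-mapped reads.
6. Calculate all three contrasts with confidence intervals. Base your claim about blood on unheated serum versus sucrose. The two serum meals together isolate heating, while heated serum versus sucrose speaks only for that diet.
7. Confirm by RT-qPCR using 2^−ΔCt, where ΔCt is groEL Ct minus the Ct of a stable reference such as RP49. Add DNA qPCR to tell more bacteria from more transcription.

The evidence comes from a single population, and the responsible component is unknown, so rely on your own estimate of the effect. If you keep the original two groups, limit your conclusion to a meal containing heat-inactivated serum.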